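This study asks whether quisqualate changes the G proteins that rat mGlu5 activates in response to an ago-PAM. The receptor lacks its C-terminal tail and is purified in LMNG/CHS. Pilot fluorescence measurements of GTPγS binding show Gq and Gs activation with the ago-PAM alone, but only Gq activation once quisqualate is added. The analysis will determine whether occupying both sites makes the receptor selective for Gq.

The primary endpoint will be Gs activation by the ligand pair in lipid. Detergent results will be descriptive, because micelles can abolish an individual response while other couplings remain normal, and controls run in micelles cannot exclude this.

Each preparation will be assayed in LMNG/CHS and in 12% bicelles of 2.8:1 DMPC:CHAPSO, well below its 30-minute half-inactivation temperature for radioligand binding. Both G proteins will be tested with no ligand, saturating quisqualate, saturating ago-PAM and the combination. Dunnett's comparisons will use the ligand-free control for the same G protein and environment.

Cellular IP1 and cAMP assays will cover all four treatments, with truncated and full-length receptors. A coexpressed transporter will lower ambient glutamate.

Restored Gs activation in bicelles will be reported as an environment-dependent loss. Ligand-directed selectivity will be considered supported only if the loss persists in lipid and cells. Evidence behind this control is limited, and rescue in one lipid mixture would neither exclude distinct active conformations nor establish coupling in neurons.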